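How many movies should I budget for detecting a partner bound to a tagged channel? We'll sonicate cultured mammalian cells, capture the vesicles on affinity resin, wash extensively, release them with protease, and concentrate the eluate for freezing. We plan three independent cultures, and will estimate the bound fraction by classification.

**Best answer:** Your budget depends on how clear each particle is, and nothing after release removes unwanted material from your sample. Components too small to see individually can probably still blur an image collectively, and a concentrator keeps all those above its cutoff. Here the candidates are protease, stray proteins and fragments. Bound and unbound channels could become hard to distinguish in all three cultures, so you might miss the partner despite a generous booking.

Washed, cell-derived vesicles can gain much in contrast and distribution from size exclusion, though the evidence comes from one channel. Concentrate each eluate to 0.5 ml, spin at 10,000g for 2 minutes, and run it on a Superose 6 Increase 10/300. The vesicles emerge together in the void, around 8.5–9 ml, ahead of smaller material. Concentrate that peak to about 30 µl and freeze immediately. Then set your movie budget from a short pilot on those grids.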